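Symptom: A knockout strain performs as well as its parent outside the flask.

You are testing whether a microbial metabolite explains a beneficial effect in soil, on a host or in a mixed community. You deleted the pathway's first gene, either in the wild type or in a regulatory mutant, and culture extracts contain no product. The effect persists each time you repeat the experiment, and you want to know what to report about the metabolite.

Possible cause: The surroundings may supply an intermediate that the surviving enzymes turn into product. Losing a global activator can leave those enzymes active too.

Remedy: Identify stable intermediates that could enter the cell, and make an in-frame deletion downstream of them in the same background. Compare the parent, early mutant and downstream mutant in the real environment.

Next, culture all three with and without a noninhibitory dose of intermediate, measuring product and activity against solvent and intermediate-only controls. If the intermediate is unknown, try wild-type extract diluted until inactive alone.

Interpretation: An outside precursor is likely if the downstream mutant alone performs worse and cannot be rescued by feeding. If neither deletion matters, the product is probably dispensable under those conditions. Verify with complementation, colonization counts and environmental measurements of both compounds.

Reporting: With only the early deletion, call the gene dispensable and leave the metabolite's role open.

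Limits: How often this happens is not established, so test your own system. It cannot happen if no intermediate reaches the cell or the later steps are demonstrably inactive.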